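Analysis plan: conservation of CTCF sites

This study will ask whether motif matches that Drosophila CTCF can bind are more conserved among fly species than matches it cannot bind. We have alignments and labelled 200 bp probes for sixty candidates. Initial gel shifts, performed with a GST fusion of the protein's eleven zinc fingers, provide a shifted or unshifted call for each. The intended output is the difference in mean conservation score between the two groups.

The existing calls all come from the isolated finger domain, which can leave genuine sites unshifted. Using them directly could put bound sites in the unbound group and distort the conservation difference. No general miss rate is established, so we will retest the probes instead of applying a numerical correction.

1. We will produce full-length GST-CTCF in E. coli, where it can be made in active form, and verify a mass close to 120 kDa.
2. Every probe will receive a titration around 0.2 µg of this protein. Each run will include an established site, an unrelated probe and GST alone.
3. Given clean controls, any candidate shifted by the full-length fusion will enter the bound group, whatever its initial call. Doubtful specificity will be checked by mutating the motif.
4. The unbound group will contain only candidates that never shift in a series that shifts the established site. Runs with failed controls will be repeated.
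5. We will then calculate the difference in mean conservation, with a confidence interval.

Conclusions will concern binding in vitro, since occupancy in cells requires separate measurement.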